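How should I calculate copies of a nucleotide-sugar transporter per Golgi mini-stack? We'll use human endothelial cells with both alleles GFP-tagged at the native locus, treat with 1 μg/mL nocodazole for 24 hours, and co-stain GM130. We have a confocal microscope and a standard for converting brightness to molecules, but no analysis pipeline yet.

Overexpression is what most people would query, but your tag is at the native locus.

Think instead about what you divide by. If units stay attached, counting visible pieces shrinks the denominator and enlarges everyone's share. Yeast unable to cut their connecting walls do this in a cytometer, where a clump scores as one unusually bright cell. Your equivalent would be two mini-stacks in one spot, making the copy number too high.

Nocodazole can leave about half the endothelial objects as dimers, for a 1.5-fold overestimate. This isn't seen consistently across labs, so measure your own fraction. Segment on GM130 without splitting touching pairs, and deconvolve before measuring length. Divide by 0.6 μm and round, counting at least one stack per object. Check that unit and some pairs by electron microscopy. Then, for each cell, divide summed transporter molecules by summed stacks over the same objects.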